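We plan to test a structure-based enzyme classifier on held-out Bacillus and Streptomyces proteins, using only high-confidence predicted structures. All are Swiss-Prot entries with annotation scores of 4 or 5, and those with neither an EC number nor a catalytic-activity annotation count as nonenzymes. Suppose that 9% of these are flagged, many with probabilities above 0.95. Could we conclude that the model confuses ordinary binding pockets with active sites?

Many readers would first blame poor structure predictions, but your confidence filter makes that unlikely.

I would look at the step where "not annotated as" becomes "is not". Whenever a reference standard makes that leap, disagreement with it has two possible authors, the method and the standard, and the total cannot tell you which is responsible.

In your case, some of those pockets may be real active sites. Their proteins would raise the apparent error rate, and you would be explaining a defect that is smaller than it looks. Probabilities above 0.95 don't decide it, because models can be confidently right or confidently wrong. From that result alone, you could say only that 9% of proteins lacking enzyme annotation were flagged, which may overstate the error on true nonenzymes.

The absence of those two annotations doesn't establish a noncatalytic protein, even at score 5. In microbial sets like yours, expect only around six in ten to have support for a noncatalytic role, though the share may vary with taxon and release.

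Gather the other annotations for every negative, flagged or not. Without consulting predictions, check for inhibitors, pseudoenzymes and noncatalytic subunits, and assign enzyme, likely enzyme, uncertain or supported nonenzyme. Compare mean probability and fraction flagged across those grades. Enrichment in the first two would suggest label errors, bearing in mind that homology-based annotations can share your model's mistakes. Calls on supported nonenzymes are probably real errors, so test your binding-pocket idea on those.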